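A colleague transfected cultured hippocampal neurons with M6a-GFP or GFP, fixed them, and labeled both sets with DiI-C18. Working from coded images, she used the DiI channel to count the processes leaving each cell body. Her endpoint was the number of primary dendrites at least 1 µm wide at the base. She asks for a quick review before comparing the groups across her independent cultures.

The DiI counts suit this question. A shared dye can mislead when M6a-induced tubules, about 100–200 nm wide, are being measured, because DiI may fill them poorly and fixation may remove them. That calls for tracing the tag against a tagged membrane control and comparing live with fixed cells.

Here, every scored structure is a dendritic trunk at least 1 µm wide. Such trunks survive routine fixation and are readily outlined by DiI, and missing fine tubules cannot change their number. She should proceed with the comparison, treating independent cultures as replicates.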